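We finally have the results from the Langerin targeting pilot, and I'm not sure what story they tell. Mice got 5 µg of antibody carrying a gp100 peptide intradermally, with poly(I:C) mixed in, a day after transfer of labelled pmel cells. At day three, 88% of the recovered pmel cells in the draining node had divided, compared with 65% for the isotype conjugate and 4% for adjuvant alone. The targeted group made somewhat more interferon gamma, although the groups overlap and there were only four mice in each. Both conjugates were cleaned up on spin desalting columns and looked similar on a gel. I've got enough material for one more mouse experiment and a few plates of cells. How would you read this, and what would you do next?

Your conjugate delivers antigen, but the pilot doesn't yet show that Langerin targeting is responsible. The isotype result is the clue, and with four mice per group I wouldn't read much into the interferon gamma.

My best bet is that the dose is too high. Pmel cells are a sensitive readout, 5 µg with poly(I:C) allows plenty of untargeted uptake, and 88% divided is near the ceiling. Free peptide is a close second, because spin desalting can leave some behind and a gel won't show it. Aggregates or Fc receptor uptake come third. If you used the minimal epitope, the coupled peptide might also bind DCs itself. SIINFEKL can, though gp100 may not.

First, reanalyse your files for divisions per cell and, if possible, absolute pmel numbers, which may separate the groups better. Then spin a little of each conjugate through a 30 kDa filter and titrate the filtrate onto DCs with pmel cells, alongside unfiltered conjugate and a peptide standard curve. Filter some peptide alone to check recovery. An active filtrate means free peptide, so repurify both conjugates by size exclusion, which also removes aggregates, or by repeated ultrafiltration if material is tight. Confirm that Langerin binding survived conjugation and that peptide loading is similar, ideally by intact mass. Include Langerin-negative DCs in that stain, on ice. If both conjugates stain them more than the bare antibodies do, add 15 µM free peptide 15 minutes beforehand. Loss of staining implicates the peptide, and I'd then consider a longer peptide or genetic antigen fusion before using more mice.

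Spend the last mouse experiment on a dose comparison, with both conjugates at about 1, 0.2 and 0.04 µg, five mice per group, plus adjuvant alone. If mice are limiting, drop a dose before shrinking the groups. Keep the poly(I:C) and timing unchanged, and make pmel number per node, measured with counting beads, your main readout. Take a distant node and spleen too, since early division peaks there suggest antigen has spread.

If targeting works, the response should persist at doses where the isotype fades. If both fall together despite clean, binding conjugates, targeting adds little in this format, and I'd next check whether the linker releases peptide in serum.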